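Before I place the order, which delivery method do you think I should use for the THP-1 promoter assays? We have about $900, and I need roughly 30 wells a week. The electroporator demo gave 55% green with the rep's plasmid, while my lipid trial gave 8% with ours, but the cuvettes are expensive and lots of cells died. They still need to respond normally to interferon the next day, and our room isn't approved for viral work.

I'd choose electroporation, provided you can use the instrument without buying it. Splitting each cuvette across wells makes it affordable: two or three a week should cover 30 wells in a 96-well luciferase assay. Order the smallest kit first and compare both methods with your own plasmid, since the 55% came from the rep's. A bright control such as pmaxGFP can score more positives even with equal delivery.

1. Use log-phase cells below about 800,000 per mL and endotoxin-free DNA.
2. Try 0.5 and 1 µg of your plasmid with 1 to 2 million cells per 100 µL, comparing the demo program with a gentler one. Less DNA usually improves survival.
3. Transfer immediately into warm, antibiotic-free medium, rest overnight, and plate about 30,000 to 50,000 live cells per well. Normalize to cotransfected Renilla.
4. Before ordering more, compare untouched, pulse-only and empty-vector cells, with and without interferon, by IFIT1 qPCR or phospho-STAT1. THP-1 cells sense plasmid DNA and can make their own interferon with either delivery method, raising the baseline and blunting induction.

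If that happens even at low DNA doses, or you only have a few constructs, make stable pools with a nonviral transposon such as piggyBac. Selection takes a few weeks, but the DNA response subsides and weekly transfection costs disappear. That's also my choice if you can only borrow an electroporator. With no access at all, try lipid with a NanoLuc reporter, where 8% may be enough.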